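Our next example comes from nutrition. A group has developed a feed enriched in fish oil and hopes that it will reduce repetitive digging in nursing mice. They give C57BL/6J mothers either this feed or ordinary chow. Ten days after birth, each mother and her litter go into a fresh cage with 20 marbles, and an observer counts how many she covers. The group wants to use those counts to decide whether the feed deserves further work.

The litter went into the cage too. With pups beside her, a mother covers roughly one marble, whether the cage is fresh or familiar, so even an effective feed would look useless. Keep the pups warm and out of earshot, let her settle alone for 30 minutes, and then test. This advice rests on little research, so verify that separation lifts your control counts.

Could you screen virgins instead? That risks missing the effect. Repeated low doses of citalopram, for instance, can suppress burying in separated mothers without changing it in virgins. Evaluate the feed in mothers.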